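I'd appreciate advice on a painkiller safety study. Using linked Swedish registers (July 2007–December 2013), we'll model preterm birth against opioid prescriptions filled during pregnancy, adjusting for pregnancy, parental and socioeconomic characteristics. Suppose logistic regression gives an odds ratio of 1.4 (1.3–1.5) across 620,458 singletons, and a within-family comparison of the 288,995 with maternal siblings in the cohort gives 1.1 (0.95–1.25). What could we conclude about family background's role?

Let's follow two fetuses carried by the same mother. Both experience her genes, upbringing and long-standing health, but only one encounters an opioid, along with whatever pain prompted it. If the drug drove the whole excess, that sibling should still have about 1.4 times the odds of arriving early. We see 1.1.

Could we have lowered the estimate just by selecting mothers with several births? Their ordinary association would need to be near 1.1 already. As they supply nearly half the cohort, everyone else would need roughly 1.7, an unlikely split after adjustment. We can check by rerunning the ordinary model in the 288,995.

We should also ask whether the drug reached the fetus we labelled exposed. Tablets can go untaken or wait in a cupboard until the next pregnancy, and such errors dilute sibling comparisons more. However, they would have to remove roughly another 70% of the log odds ratio to explain the whole drop, so a partial contribution is more credible.

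We can conclude that stable maternal and family factors probably explain much of the association. We can't assign an exact share or declare no drug effect, because 0.95–1.25 still allows a modest risk from opioids or from that pregnancy's illness.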